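Transfer-deficient mutants of ATG2A are meant to reveal whether cells need this protein to pass lipids between membranes. Limited evidence indicates that some are also poor at holding the membranes together. Their failure in cells therefore can't be assigned to transfer alone.

Similarly, pairing between a bacterial small RNA and its messenger is tested by mutating one and making a matching repair in the other. If the mutated bases serve two sites, one repair may fail. In each case, a single edit has an uncounted consequence.

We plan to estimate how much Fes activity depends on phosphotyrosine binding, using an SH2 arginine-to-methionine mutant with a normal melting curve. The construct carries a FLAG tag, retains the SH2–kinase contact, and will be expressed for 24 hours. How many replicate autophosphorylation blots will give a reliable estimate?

First ask what is being estimated, because an edit to a shared part yields the combined effect of everything it disrupts.

| Edited part | Counted loss | Possible extra loss |
|---|---|---|
| ATG2A | Transfer | Tethering |
| Small RNA | First pairing | Second pairing |
| Fes SH2 | Ligand binding | Kinase contact |

The RNA error hides a real interaction, whereas Fes, like ATG2A, risks an overestimate that replicates would only make more precise.

This substitution can disturb the kinase-activating surface of a folded, unliganded domain, which might explain none or all of the lost activity. Before settling on replicate numbers, collect matched, ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant domains. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue. Mark vanished peaks, and shifts about two standard deviations above background, on the active structure. If they reach the interface, seek a cleaner substitution and spend the replicates on that.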